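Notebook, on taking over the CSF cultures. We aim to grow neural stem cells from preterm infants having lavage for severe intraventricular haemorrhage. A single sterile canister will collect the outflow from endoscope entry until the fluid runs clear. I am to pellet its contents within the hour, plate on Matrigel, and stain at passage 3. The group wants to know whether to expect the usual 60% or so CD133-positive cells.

One container for the whole operation means that I'd be averaging early and late fluid. That is harmless only if their composition is the same. In a washout it often isn't, since whatever was already floating free leaves at the beginning and may be scarce thereafter.

Here the early part is bloody CSF, probably enriched in cells shed from the germinal zone, and the late part is Ringer's lavage. The 60% benchmark applies to the early part grown alone. Lavage alone gives nearer 25% at the same passage, though both estimates are rough. My canister would probably fall short of the benchmark, and I can't say how far without knowing what each part contributes. We might then blame the donors for a loss that we had built into the collection.

The separation has to happen in theatre, because I can't unmix a canister. I'll request a 50 mL syringe on the outflow channel, filled under minimal suction before irrigation starts, then capped and labelled. Only that undiluted CSF goes into the main culture, after 10 minutes at 370 × g. The canister can be connected afterwards, and anything I grow from it stays in different flasks.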